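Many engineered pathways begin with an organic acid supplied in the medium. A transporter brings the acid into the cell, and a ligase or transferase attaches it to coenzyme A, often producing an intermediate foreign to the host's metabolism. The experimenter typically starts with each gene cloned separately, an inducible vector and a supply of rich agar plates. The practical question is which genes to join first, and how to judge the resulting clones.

Never assume that transporter and activator make a harmless first pair. Leaky expression and trace acids in rich medium can apparently trap enough CoA in a dead-end thioester to prevent correct clones from growing. A larger construct that also consumes the thioester may therefore be easier to obtain. Even a slow consumer can serve, because so little substrate is entering.

Begin by inspecting each planned plasmid, intermediates included, for uptake and activation with no outlet. Select an enzyme that liberates CoA or forms a labile thioester using cosubstrates the host provides, ideally the next enzyme in the pathway. Add it to the same plasmid no later than the step that unites the pair. When a construct without it fails repeatedly, change the design.

Survivors may simply have lost a function. Assay them for thioester formation, and test uptake through growth against a transporter-free control at several acid concentrations, with and without induction.

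This guidance rests on qualitative experience with benzoate, and the mechanism is unconfirmed. Comparing clone recovery on rich and defined media helps test it. Expect less risk when the host already metabolizes the thioester.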